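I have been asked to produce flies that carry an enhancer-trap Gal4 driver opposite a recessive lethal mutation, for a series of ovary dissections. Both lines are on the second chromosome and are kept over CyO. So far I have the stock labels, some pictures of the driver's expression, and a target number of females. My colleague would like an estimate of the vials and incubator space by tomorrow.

Before I promise one third straight-winged adults, I need to know which gene the driver sits in. An insertion can be a mutant allele without its name saying so. The follicle stem cell driver 109-30-Gal4, for instance, is in *sickie* and fails to complement lethal sick^NP0608. Crossing those balanced stocks gives essentially only curly adults, and more incubator space would achieve nothing.

I will therefore look up the insertion site first. If it is unmapped, I can use splinkerette PCR, which means cutting genomic DNA with BstYI, ligating adaptors, amplifying in two nested rounds and sequencing the flank. Complementation against a lethal allele and comparison with an independent Gal4 insertion would confirm the gene.

Many drivers leave their host functional, and one allele does not predict another, so an untested pair gets a pilot. If the desired class survives with relative viability v, its fraction is f = v/(2 + v), and N females require about 2N/(Af) vials at A adults each. If it dies, I will propose RNAi, with the same driver in the controls.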